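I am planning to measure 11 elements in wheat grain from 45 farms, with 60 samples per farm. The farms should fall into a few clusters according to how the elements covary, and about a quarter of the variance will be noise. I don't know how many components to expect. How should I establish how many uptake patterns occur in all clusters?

Your biggest difficulty is the unknown total. For simulated data, joint fitting counts shared components correctly almost 90% of the time given the total, but only about 50% when a scree test supplies it. Comparing separate cluster PCAs is no escape, since even rotation to maximal congruence leaves about half of exactly shared components below .95.

Standardize within farms. Unless agronomy can supply the total, choose it and the cluster count by scree tests on models sharing nothing. Carry the runner-up total forward too, because weak components often go uncounted.

For each total, fit all farms together by common and cluster-specific simultaneous component analysis, in which s components have cluster-dependent loadings and the rest have identical loadings everywhere. Use 26 starts, 25 random and one from the all-specific solution, keeping the best. Plot explained variance as s rises from zero to the total, and locate the plateau. Rotate common and specific loadings separately.

Adopt the more interpretable total and report its shared count at the plateau, noting that merely similar uptake patterns may be included.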